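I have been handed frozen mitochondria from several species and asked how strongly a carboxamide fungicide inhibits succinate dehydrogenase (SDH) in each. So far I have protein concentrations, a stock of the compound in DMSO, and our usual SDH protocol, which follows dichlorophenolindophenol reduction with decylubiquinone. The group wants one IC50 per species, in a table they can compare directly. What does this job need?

I should leave out the quinone and measure succinate:cytochrome c reductase, which runs on the membrane's own supply. Carboxamides bind at the quinone site, so decylubiquinone would compete and make the compound look weaker. For simple competition, IC50 = Ki × (1 + [Q]/Km). Since Km may vary with species, I cannot count on the bias cancelling.

Equal protein won't guarantee equal activity, and IC50 depends on activity, so I'll dilute the preparations to similar uninhibited SDH rates. I'll preincubate with 10 mM succinate in phosphate buffer containing cyanide and rotenone, then with inhibitor at constant DMSO. After adding 50 µM oxidized cytochrome c, I'll read at 550 nm, subtract the malonate-resistant rate, and fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the vehicle rate and h the slope.

My signal also needs complex III, so I must repeat each titration with 20 mM glycerol-3-phosphate, which bypasses SDH but shares the native quinone and complex III. A much higher IC50 there points to SDH. If the values are close, I cannot credit SDH alone.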